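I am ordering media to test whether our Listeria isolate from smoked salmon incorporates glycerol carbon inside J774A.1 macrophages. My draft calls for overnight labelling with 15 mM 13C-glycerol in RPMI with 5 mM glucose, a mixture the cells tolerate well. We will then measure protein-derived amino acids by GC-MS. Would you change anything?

Yes, leave out the glucose and shorten the labelling. Even 2.5 mM can prevent glycerol labelling of both macrophages and bacteria, so your healthy cultures could give a false negative. Keep glucose until infection, then wash and use only glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Collect after about six hours to spare the cells, and check their viability. Analyse host and bacterial protein separately, treating two blank fractions as inconclusive. Support for this glucose effect is limited, so include a matched well with glucose to check it.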